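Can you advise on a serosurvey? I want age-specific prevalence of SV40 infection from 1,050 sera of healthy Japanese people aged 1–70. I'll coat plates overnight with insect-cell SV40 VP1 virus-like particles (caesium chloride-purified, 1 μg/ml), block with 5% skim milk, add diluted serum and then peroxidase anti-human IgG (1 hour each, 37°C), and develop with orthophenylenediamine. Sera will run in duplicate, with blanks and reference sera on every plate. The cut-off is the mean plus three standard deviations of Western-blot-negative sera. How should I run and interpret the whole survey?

SV40 VP1 shares much of its sequence with VP1 of the human polyomaviruses BK and JC, and antibodies to them cross-react with SV40 particles. Most people acquire BK in childhood, and half or more of adults have JC antibodies. Genuine SV40 infection is probably rare, so cross-reaction could supply most of your positives and a convincing age trend. Your cut-off won't prevent this, since Western-blot-negative sera only define background, and denatured VP1 cross-reacts too.

Keep your ELISA as the screen, mixing ages across plates, and run BK and JC particles in parallel. Retest every SV40-reactive serum after separate preincubation with soluble SV40, BK and JC particles, alongside a buffer control. Count it as SV40-specific only if SV40 competes strongly and neither human virus does, ideally confirming by neutralisation.

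Report screening and confirmed prevalence separately by age band, with confidence intervals, noting cohorts that could have received contaminated polio vaccine before about 1963. Expect the confirmed figure to be much lower, possibly near zero.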